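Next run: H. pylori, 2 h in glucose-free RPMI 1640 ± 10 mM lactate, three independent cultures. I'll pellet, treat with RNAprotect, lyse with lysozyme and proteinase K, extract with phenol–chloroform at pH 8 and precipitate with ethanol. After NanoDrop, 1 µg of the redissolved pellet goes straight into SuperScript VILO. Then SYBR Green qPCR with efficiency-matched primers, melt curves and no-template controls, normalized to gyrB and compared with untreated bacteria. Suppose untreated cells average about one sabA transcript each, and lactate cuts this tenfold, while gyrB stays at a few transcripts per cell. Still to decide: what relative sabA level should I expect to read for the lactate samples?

The step that matters most here is your extraction. Phenol–chloroform at pH 8 leaves DNA in the aqueous phase with the RNA, and ethanol precipitates both. NanoDrop cannot separate them, and standard VILO has no DNase step, so chromosomal sabA and gyrB will enter the qPCR. Their products will melt like those from cDNA, and your no-template controls will stay clean.

That background would be negligible for an abundant message, but each cell has at least one chromosome, supplying two amplifiable strands, while each transcript gives at most about one cDNA strand. With equal recovery and perfect reverse transcription, untreated cells give roughly 1 + 2 = 3 sabA templates and lactate-treated cells give 0.1 + 2 = 2.1, a ratio of 0.7. Incomplete reverse transcription or additional chromosome copies push this towards 1. Even reading 0.2 would require losing over 90% of the DNA relative to RNA, and nothing in your protocol is designed to do that.

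Normalizing to gyrB cannot rescue this. Its signal is inflated similarly in both groups, so it corrects for loading without subtracting the sabA background.

Expect a relative sabA level of roughly 0.7 to 0.9, easily mistaken for no effect, despite the true value of 0.1. Treat with DNase, clean up and requantify before reverse transcription, ideally after an acid phenol extraction. Run no-RT controls for both genes, aiming for at least five cycles of separation, especially for sabA in the lactate samples. You should then read close to 0.1.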